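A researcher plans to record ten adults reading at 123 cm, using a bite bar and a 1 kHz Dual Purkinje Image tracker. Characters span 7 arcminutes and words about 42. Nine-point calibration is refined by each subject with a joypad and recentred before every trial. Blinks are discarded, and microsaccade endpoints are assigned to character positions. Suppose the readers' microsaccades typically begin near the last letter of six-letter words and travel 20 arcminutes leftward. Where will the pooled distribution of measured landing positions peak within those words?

First convert the movement into characters. At 7 arcminutes per character, a six-letter word spans 42 arcminutes, and the centre of its last letter lies 38.5 arcminutes from the left edge. A leftward movement of 20 arcminutes covers just under three characters and ends at about 18.5 arcminutes. The third letter occupies 14 to 21 arcminutes, so the true landing point falls within it.

Next consider whether the measurement can locate that point. With ordinary calibration, errors in absolute gaze position can be as large as a microsaccade, which would make assignment to letters unreliable. Here, however, the bite bar holds the head still, the tracker resolves movements of roughly an arcminute, each subject refines the calibration, and recentring before every trial limits drift. The remaining error should be roughly a few arcminutes, which is less than one character.

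Errors of that size will put some individual landings on a neighbouring letter. To move the pooled peak by a whole letter, though, they would need to approach 7 arcminutes in the same direction across readers and trials. Residual offsets from ten separately calibrated people should mostly differ in direction, broadening the distribution while leaving its centre about where it was.

The measured landing positions will therefore peak on the third letter, about 18 to 19 arcminutes from the word's left edge and just left of its centre.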